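A hasty reader would call the tail of yeast Rpt2 dispensable, because proteasomes, the cell's protein shredders, hold together under challenge when its last residue is deleted. Removing all three docking residues reveals a contribution. The shortened tail possibly still grips.

Similarly, mouse fibroblasts carrying the inhibitor large T are often treated as lacking the damage regulator p53. Prolonged, severe DNA damage still induces its targets, probably because inhibition is partial. Both readings confuse disabling something with removing it.

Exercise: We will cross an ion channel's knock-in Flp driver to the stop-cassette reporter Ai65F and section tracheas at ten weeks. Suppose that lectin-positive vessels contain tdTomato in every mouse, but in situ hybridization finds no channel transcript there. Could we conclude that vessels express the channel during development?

Solution: The inference requires a disabled element to do nothing, although such elements can retain activity. The cassette matches the clipped tail or the inhibitor: tdTomato and its promoter are still there. Any output without Flp would be mistaken for a record of embryonic expression.

That conclusion is therefore premature. Ai65F can reproducibly label tracheal, bladder and gut vessels without a driver, an unexplained property known from limited evidence. Treat the vessels as probable background, and image reporter-only tracheas with the same copy number, staining and exposure. If their vessels are red too, leave that signal off the map. Consider developmental expression only if the labeling requires Flp.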